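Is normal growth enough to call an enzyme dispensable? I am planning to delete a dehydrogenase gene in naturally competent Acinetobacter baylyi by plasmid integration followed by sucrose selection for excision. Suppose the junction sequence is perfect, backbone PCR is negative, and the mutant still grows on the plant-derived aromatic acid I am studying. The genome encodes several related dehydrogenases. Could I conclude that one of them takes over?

Not yet, because you have not shown that the original gene has left the genome. Neither a perfect junction nor a missing backbone excludes a copy at another site.

Deletion by integration and excision can leave such a copy in Bacillus subtilis, another naturally competent species. Support is limited to a passing observation, and the mechanism is unknown. For Acinetobacter, treat it as a possibility to test.

The first thing to try is PCR using two primers inside the segment you removed. Align the related dehydrogenase genes and choose sites unique to yours, since priming on a relative could give a misleading band. Run parental DNA and a water blank, and confirm that the mutant DNA amplifies at an unrelated locus.

If you get a product, streak for single colonies and repeat with new DNA. Reject clones that remain positive. Should that be all of them, sequence the band, then the genome, looking for cross-priming, duplication or signs of selection to keep the gene. Pursue the backup enzyme idea once the internal reaction is negative and the controls work.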